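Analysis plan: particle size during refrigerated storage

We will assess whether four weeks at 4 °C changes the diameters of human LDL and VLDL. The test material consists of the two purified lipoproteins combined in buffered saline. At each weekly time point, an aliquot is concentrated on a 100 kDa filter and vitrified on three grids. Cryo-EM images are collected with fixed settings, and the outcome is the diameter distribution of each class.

LDL is obscured when plasma is concentrated on such a filter, because retained albumin, immunoglobulins and fibrinogen overlap it in projection. Our material contains only purified lipoproteins in saline, so that background is absent and both classes will be sized directly.

We will accept grids with thin vitreous ice and distinct LDL and VLDL, measure all well-separated particles, and verify automated diameters against a manually annotated subset. For each class, we will report the median and interquartile range by week, together with the variation between grids. No further cleanup is needed.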